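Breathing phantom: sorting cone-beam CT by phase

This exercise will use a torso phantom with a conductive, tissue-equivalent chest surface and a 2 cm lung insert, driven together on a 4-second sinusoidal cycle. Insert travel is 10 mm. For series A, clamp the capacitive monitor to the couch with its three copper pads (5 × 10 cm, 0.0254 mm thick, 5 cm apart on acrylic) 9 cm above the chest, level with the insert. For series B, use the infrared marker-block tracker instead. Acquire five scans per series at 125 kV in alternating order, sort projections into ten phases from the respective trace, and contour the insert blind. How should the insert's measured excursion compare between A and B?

The measured excursion depends on where the insert appears in the projections and on how those projections are assigned to phases. Each monitor supplies only timing. The infrared tracker follows the marker block, while the pads sense their changing distance from the conductive chest. Capacitance varies nonlinearly with that distance, but it does so monotonically, so the peaks still mark the same points in the cycle.

The copper lies in the beam in series A and could create streaks that distort the contour. At an effective energy of roughly 60 keV, however, 0.0254 mm of copper removes only about 3–4% of the photons, comparable to 2 mm of tissue. Attenuation is much greater edge-on, but only for a thin band of rays over a narrow range of angles, and rays along the plane of the pads pass well above the insert. Faint streaks are possible, mainly near the pads. Shifting the centre of a high-contrast 2 cm object by a millimetre would require much stronger artifacts, and stationary pads cannot readily imitate its motion.

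The capacitive trace could also pick up the rotating gantry. That disturbance repeats over roughly a minute or longer, so it should be easily distinguished from a 4-second cycle and barely move the peaks. If the trace contained no breathing information, every bin would show much the same blurred insert, with an excursion near zero. Recovering the full travel therefore demonstrates real phase tracking.

Series A and B should give essentially the same excursion, close to 10 mm. Averaging within ten phase bins will reduce both slightly, to roughly 9.4–9.8 mm depending on bin alignment. Any difference should fall within contouring and voxel uncertainty, roughly a millimetre or less, with no meaningful bias from the copper.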